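# A fragment that localizes with mCherry can fail to localize with a strictly monomeric tag

When mapping the smallest fragment that localizes a protein, it is natural to fuse it to nominally monomeric mCherry and call it sufficient if foci appear. But those foci can depend on the tag.

TlsN, the nine-residue N-terminal peptide of Tls, forms polar foci with mCherry but almost none with monomeric superfolder GFP (sfGFP). This happens with plasmid-expressed, C-terminally tagged fusions in Escherichia coli MG1655, grown in liquid tryptone broth with 15 µM IPTG. Full-length Tls localizes with the same monomeric sfGFP.

Ordinary controls miss the problem. Replacing the peptide with glycines or introducing the R4D mutation abolishes the mCherry foci, while the conservative R4K mutation keeps them. These controls show that the peptide is necessary, not that it is sufficient.

Making the sfGFP partner dimerize lets TlsN form foci. Weak dimerization is a likely but unproven explanation for mCherry's effect, which could instead reflect a higher level of intact fusion. The tag may be replacing dimerization normally supplied by the deleted Trg-like region, though that native role isn't established.

Start with this design for similar fragments.

1. Test sufficiency with monomeric sfGFP carrying arginine at position 206 instead of relying on mCherry.
2. Run two dimerizing sfGFP fusions beside it, one with R206A and one with N149Y, keeping the linker, vector and induction the same. Either substitution takes TlsN from almost no foci to pronounced localization.
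3. Score the fraction of cells with foci under conditions where the full-length protein localizes. The full-length protein with monomeric sfGFP works as a positive control.
4. Before attributing a difference to dimerization, confirm that the fusions are intact and similarly abundant. Check that each tag alone stays diffuse.
5. Assay function separately. TlsN-mCherry localizes, yet it only partly represses flagellar genes and does not significantly inhibit motility.

A dimerizing tag does not force foci under all conditions. In cells grown on 0.5% agar, where full-length Tls disperses, neither mCherry nor the dimerizing sfGFP variants localize TlsN. Whether tag dependence extends to other fragments, organisms, nominally monomeric tags or native expression levels isn't established, so don't assume those cases are safe. An mCherry result still stands when the fragment also localizes with monomeric sfGFP.

Do not call a fragment sufficient on mCherry foci alone. If it localizes with both dimerizing sfGFP variants but not with the monomeric one, report it as sufficient when dimerized.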